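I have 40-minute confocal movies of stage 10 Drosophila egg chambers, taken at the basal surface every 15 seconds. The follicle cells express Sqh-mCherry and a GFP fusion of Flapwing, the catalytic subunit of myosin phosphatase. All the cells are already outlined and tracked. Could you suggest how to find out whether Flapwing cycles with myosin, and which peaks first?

The natural first move is to average GFP inside your outlines, perhaps shrunk to exclude junctions. Expect a nearly flat line. Phosphatase gathers at the myosin patch while its basal total barely changes, so any mask covering most of the cell cancels the gain against the surrounding loss.

1. Register each cell on its centroid and average Sqh over time.
2. Using only that image, fit a small square inside the half-maximum contour of the brightest medial patch, clear of junctions. Hold it fixed relative to the cell, since picking bright pixels afresh can create correlations.
3. Extract both channels from the square and the full outline, correct bleaching, and divide each trace by its mean.
4. Read the period from the first autocorrelation peak after zero. The delay is the τ maximizing corr[Sqh(t), Flapwing(t + τ)].

Expect local cycles of six to seven minutes, with Flapwing about a minute behind and its total steady. No best square size is established, so try several on a few cells and adopt the smallest with a stable delay. Check contraction and focus artifacts with an inert fluorophore.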